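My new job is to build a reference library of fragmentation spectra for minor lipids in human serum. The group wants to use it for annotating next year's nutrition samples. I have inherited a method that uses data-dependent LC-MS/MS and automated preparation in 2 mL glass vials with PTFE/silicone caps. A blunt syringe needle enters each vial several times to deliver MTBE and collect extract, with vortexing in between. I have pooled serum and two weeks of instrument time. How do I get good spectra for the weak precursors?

A weak lipid only enters my library if it ionizes and gets selected for fragmentation, so I need to start with the caps. All those needle entries will break the PTFE facing, letting vortexed MTBE leach the silicone. The resulting polysiloxanes can take up fragmentation scans and suppress lipid signals. An exclusion list could save some scans, but it could not undo suppression.

Before booking the long runs, I will switch to unbacked PTFE discs, expecting something like a hundredth of the siloxane signal. The blunt needle must go too, since it can punch out plugs of PTFE. I want a conical one with a side port, point style 5. The discs stay open once pierced, so I will add labeled standards first, keep the queue near 4°C and collect extracts promptly.

Next I will put blanks with old and new caps through the full piercing and mixing program and look for peaks repeating every 74.019 Da. A cleaner background does not guarantee more identifications, so I will count usable spectra from my serum pool before promising any coverage. Then I can acquire the library.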